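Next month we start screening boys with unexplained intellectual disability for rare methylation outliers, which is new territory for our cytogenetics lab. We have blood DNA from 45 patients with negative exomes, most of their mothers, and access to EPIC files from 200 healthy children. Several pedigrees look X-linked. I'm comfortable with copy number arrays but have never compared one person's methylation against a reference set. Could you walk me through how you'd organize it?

Treat it like copy number calling: compare each boy with the reference and look for runs of abnormal probes. First confirm that fragile X has been tested, since exomes miss it.

Get the controls' raw IDATs and check tissue, ages and EPIC version. Run 250 to 500 ng of DNA per sample, randomized across slides, with about eight local controls to expose batch effects and a known positive if available. Process everything identically in SeSAMe, keeping shared probes and retaining X and Y. Use its current SNP mask and confirm that it flags X probes, since some older lists omit X, where a boy's single variant allele can mimic a large methylation change. Check sex, identity, cell composition and PCA.

Use all suitable controls for autosomes, adjusting for age, sex and cell composition, but only boys for X and Y. Start by requiring three or more CpGs within 1 kb, all beyond the control range in the same direction and at least 0.15 in beta from the median. Test each control against the rest to establish your background call rate.

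Prioritize promoters, imprinted regions and X-linked hypermethylation, which can flag repeat expansions, as at FMR1 and AFF2. Compare mothers with adult women, using public data if necessary, and test X inactivation skewing, since carriers can look normal on the array.

Check candidates for underlying CNVs, confirm by bisulfite pyrosequencing, and seek the cause with repeat PCR or long reads. For unsolved boys, try episignature analysis, which detects dispersed patterns this screen misses.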